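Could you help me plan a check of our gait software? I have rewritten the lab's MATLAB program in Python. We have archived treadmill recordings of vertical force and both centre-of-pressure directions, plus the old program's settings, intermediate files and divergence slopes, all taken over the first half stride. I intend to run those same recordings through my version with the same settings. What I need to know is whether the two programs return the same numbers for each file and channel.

Go ahead with the half-stride fit. That window becomes a concern when slopes are taken to describe the whole rapid rise of different signals, since it covers most of the rise for vertical force and only the beginning for centre of pressure. You are comparing each recording with itself. Both programs should see the identical portion of the identical curve, so rise duration cannot produce a disagreement.

1. Set a numerical tolerance beforehand, allowing for rounding in the archived output.
2. Copy the stride selection, resampling, delay, embedding dimension and neighbour exclusion rule exactly.
3. Compare the resampled signals, then the neighbour pairs, then the mean log separation curves. The first mismatch shows where to look in the code.
4. Fit from 0 to 0.5 stride using the same endpoint samples. Remember that MATLAB counts from one, whereas Python counts from zero and excludes the end of a slice.
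5. Confirm that the logarithm base and time units agree, and subtract old slopes from new ones.

If the differences are within tolerance, your version reproduces the original on these files.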